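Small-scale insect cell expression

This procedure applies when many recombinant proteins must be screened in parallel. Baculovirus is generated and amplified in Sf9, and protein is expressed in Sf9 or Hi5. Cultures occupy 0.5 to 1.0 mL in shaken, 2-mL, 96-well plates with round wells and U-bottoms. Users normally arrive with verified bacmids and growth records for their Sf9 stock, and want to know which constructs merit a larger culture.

Stock growth records describe uninfected Sf9, which are easier to keep suspended than either Hi5 or swollen, infected Sf9.

1. Verify a 3-mm orbit and use 1,200 rpm at every stage, including amplification. The seemingly gentler 800 to 1,000 rpm lets the larger cells settle, causing poor growth and erratic results.
2. Check Hi5 and swollen Sf9 at your working volume, because this setting derives from just one laboratory. Inspect for sediment immediately on stopping, and count the upper liquid before and after mixing. An increase reveals settling.
3. When optimizing, include 1,000, 1,200 and 1,400 rpm, since a lower series may miss every adequate speed. Require no sediment, preserved viability and a dry seal.
4. Incubate under breathable film at 27 °C and about 70% humidity for at most four days, because evaporation changes the medium.
5. Include flask controls for titer and yield, and exclude settling before rejecting a construct, since poor suspension can resemble poor expression.
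6. Revalidate for square wells, other orbits or other volumes, because each changes the flow.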